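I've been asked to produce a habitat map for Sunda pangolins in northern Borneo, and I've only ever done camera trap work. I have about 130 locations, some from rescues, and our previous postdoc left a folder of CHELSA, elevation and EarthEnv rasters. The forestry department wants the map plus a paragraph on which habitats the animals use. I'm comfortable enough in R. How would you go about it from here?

I'd fit a simple MaxEnt model, but sort the records first. Rescues often mark a road, village or handover point, so keep only those with a trustworthy wild capture site, drop seizures and releases, and retain one record per 1 km cell.

Align the rasters in terra and choose about five predictors correlated below 0.7, such as elevation, dry season rainfall and forest cover. EarthEnv is dated and doesn't separate oil palm reliably from forest, so add recent forest and plantation maps. Plot every layer and inspect the values at your points for gaps.

Draw about 10,000 background points weighted towards where people surveyed, or you'll map access. Run ENMeval with maxnet, linear and quadratic features, regularisation of 1 to 4 and spatial block validation, then repeat without rescues. If most records come from cameras with known effort, an occupancy model in unmarked is better, provided you have enough repeat detections.

Base the paragraph on the share of reliable records in each habitat compared with the share sampled, because response curves for correlated cover classes can mislead. In EarthEnv, a middling forest score can mean partial forest or source maps that disagree, so map each pixel's highest land class score. If it's lower at suitable sites than across the background, check field notes or finer imagery before writing that pangolins favour edges or avoid a habitat. Sunda pangolins are known from primary and logged forest and from plantations, though presence doesn't show that a habitat sustains them.

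Label the map as relative suitability, mark poorly sampled areas, and coarsen any public version because of poaching.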